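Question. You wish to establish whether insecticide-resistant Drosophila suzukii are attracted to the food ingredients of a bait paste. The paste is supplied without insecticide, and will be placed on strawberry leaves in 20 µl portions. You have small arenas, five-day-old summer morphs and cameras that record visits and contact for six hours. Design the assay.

Model answer. Poisoning might be expected to distort the counts, but this paste contains no insecticide.

The real difficulty is that the property of interest arrives inside a mass of material. Omitting the whole mass from the control assigns all its effects to that one property. Thus an enzyme seems to strip phosphate from many arrayed peptides when compared with buffer, although an inactive version also lowers the staining, for unexplained reasons.

Here the mass is a durable, moist droplet. This species can favour even plain agar strongly over water, so a water control could make resistant flies seem attracted to ingredients that they ignore.

I would therefore set paste directly against 20 µl of pure agar gel, piloting 1–2% for six-hour persistence. Droplets would go on opposite leaflets, with sides randomised and drinking water available. Other arenas would compare agar with water to quantify the blank's effect. Using paired tests, with arenas as replicates, I would infer attraction to the ingredients only if paste outdrew agar.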